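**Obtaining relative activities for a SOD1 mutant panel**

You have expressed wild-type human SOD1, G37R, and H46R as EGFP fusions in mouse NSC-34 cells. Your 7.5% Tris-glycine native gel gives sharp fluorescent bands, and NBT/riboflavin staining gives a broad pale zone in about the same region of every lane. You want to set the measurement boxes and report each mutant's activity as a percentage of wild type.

**Likely problem.** The pale zone includes the cells' endogenous SOD1. Mouse SOD1 and SOD1-EGFP migrate so similarly on this gel that careful box placement cannot reliably divide their activities. The scan looks sharp because it shows only tagged protein. Even an inactive mutant can therefore appear to work.

**Main fix.** Switch to SOD1-tdTomato, which gives enough separation for densitometry. Continue using EGFP for imaging and denaturing immunoblots. Do not assume that any large tag will do, because charge and shape also govern native mobility.

**Procedure.**

1. Express wild type and both mutants with tdTomato. Add an inactive fusion, such as G85R, and an untransfected well. If you include treatments, pool and redistribute each transfection at six hours. Wild type given 0.5 µM CuATSM provides a positive control.
2. Extract the cells after roughly 48 hours with cold 100 mM Tris, pH 7.5, plus 0.1% Triton X-100 and protease inhibitors. Keep the cleared supernatant.
3. Cast a 4.5% stack over a 7.5% resolving gel, each at pH 8.8. Separate undenatured samples at 4°C, starting with 30 minutes at 60 V and finishing with 2.5 hours at 125 V.
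4. Image tdTomato before staining the gel with NBT/riboflavin, then superimpose the pictures.
5. Look for clearing at fusion height in the two negative controls. If you find any, rerun with another gel percentage or duration. Use a dilution series to find a load at which clearing and fluorescence both respond linearly.
6. Locate monomeric, dimeric, and oligomeric fusion. Even wild type may be only about 60% dimer, and mutants can be mainly monomer.
7. Box the same species across lanes, avoiding the host band. Subtract background from the clearing and divide by the matching fluorescence. Express this as a percentage of the same gel's wild-type ratio, and give the dimer fraction separately.

**Limits.** The result is copper-dependent activity per soluble fusion, so do not call it intrinsic catalysis. The tag advice is qualitative and comes from a single cell line and gel system. Repeat step 5 whenever you change host, tag, or gel.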